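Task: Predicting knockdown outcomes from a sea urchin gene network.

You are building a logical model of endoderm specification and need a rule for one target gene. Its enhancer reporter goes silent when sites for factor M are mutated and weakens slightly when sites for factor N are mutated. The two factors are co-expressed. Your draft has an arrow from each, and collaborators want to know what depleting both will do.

These reporter readings come from removing one input while the other remains, so they fill only three cells of a four-cell truth table. Your collaborators are asking about the fourth. The rule "on if M" fits your data, but so does "on unless N is present without M." They predict opposite outcomes for the joint knockdown. N's small apparent contribution does not exclude strong repression once M is gone.

Fix: Leave both edges unsigned and make a reporter lacking both sets of sites. Assay it with the original three in one batch, using a common reference and scoring the endoderm separately.

If the double clearly exceeds the M site mutant, draw a repression bar from N and a second bar from M onto that repression. Predict that depleting N will restore expression in embryos depleted of M, perhaps partly, since M might also activate. If the double remains off, retain M's arrow provisionally, because it could still oppose an untested repressor.

Limits: This logic has a thin experimental base, and reporters can differ from endogenous genes. Verify which proteins use the sites, and check the native transcript before relying on downstream predictions.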